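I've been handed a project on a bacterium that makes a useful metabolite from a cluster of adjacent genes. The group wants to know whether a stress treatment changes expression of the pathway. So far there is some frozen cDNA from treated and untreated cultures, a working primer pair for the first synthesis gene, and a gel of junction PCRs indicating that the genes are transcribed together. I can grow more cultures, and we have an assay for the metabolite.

Those primers will tell me about one gene. Its neighbors could move the opposite way or stay put, and a flat result could hide a response elsewhere. The gel doesn't help, because a shared transcript still allows internal promoters, early termination and uneven RNA decay. Above all, I need a separate measurement for each gene.

I'll list the genes by role (synthesis, tailoring, transport, regulation) and design an amplicon within each. If money forces a subset, it must span all roles and transcription units, with several synthesis genes, and my claims must narrow to match.

Next I'll grow replicate treated and control cultures, sampling at a fixed hour through stress onset and recovery, since genes may respond on different days. Each sample also gets a metabolite-per-cell measurement and a physiological stress reading. These may trail the RNA by a day or so.

Once efficiencies prove near perfect, I'll calculate ΔCq = target Cq − mean reference Cq, then log2 fold change = control ΔCq − treated ΔCq. Each gene gets its own time plot with confidence intervals, as averaging could erase opposing changes.

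To test agreement, I'll fit ΔCq against gene, treatment, time and their interactions, with culture and RNA sample as random effects. Terms containing both gene and treatment reveal divergence. One significant gene beside a nonsignificant one doesn't establish it. I'll also see whether treatment shifts the Cq gap between two cluster genes, which removes reference error, and confirm anything odd with a second amplicon.

If the genes agree, I can describe a pathway response. Otherwise I'll report them individually, noting which follow the metabolite. Saying "no effect" requires every interval to exclude a meaningful change.

Evidence on how often genes split like this is thin. If mine track together, one marker will do for this strain and treatment in future.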